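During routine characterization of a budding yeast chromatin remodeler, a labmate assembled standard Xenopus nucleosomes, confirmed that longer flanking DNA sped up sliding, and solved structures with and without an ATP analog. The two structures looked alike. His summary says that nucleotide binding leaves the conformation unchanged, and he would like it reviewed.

The enzyme comes from yeast, but the histones come from a frog. For yeast INO80, that pairing slows sliding roughly 45-fold and conceals a nucleotide-driven rearrangement, although flank dependence looks healthy. Whether other remodelers suffer likewise needs testing.

He should build yeast nucleosomes on the same DNA, compare rates under identical, saturating, single-turnover conditions, and repeat both structures on the matched substrate. INO80 needs yeast H2A, H2B and H3 but tolerates Xenopus H4. For another enzyme, he should check that shortcut against an all-yeast batch. Meanwhile, his conclusion covers only frog nucleosomes.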